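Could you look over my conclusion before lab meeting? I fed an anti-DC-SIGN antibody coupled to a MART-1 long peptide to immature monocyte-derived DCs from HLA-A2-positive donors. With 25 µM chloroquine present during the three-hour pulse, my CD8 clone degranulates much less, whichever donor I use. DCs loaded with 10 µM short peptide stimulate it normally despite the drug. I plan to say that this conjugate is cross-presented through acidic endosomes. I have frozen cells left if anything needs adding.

Thaw some for an HLA-A2 stain first. That chloroquine exposure can reduce surface HLA-A2 while leaving the short-peptide control intact. At 10 µM, peptide probably saturates your clone even with fewer presenting molecules, whereas the trickle from the conjugate does not. Agreement among donors cannot help, because they could all share this side effect.

1. Set up vehicle, chloroquine, 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor. Add each 30 minutes ahead of the conjugate and keep it in for the three hours.
2. Duplicate the plate, adding 100 ng/ml LPS with the conjugate. Simultaneous TLR4 stimulation can bring out proteasome and cathepsin S dependence that resting cells lack. Do not mature the cells overnight, or you can expect to lose most of their DC-SIGN.
3. Most importantly, stain every condition for HLA-A2 and viability when the pulse ends. Subtract background, then divide the drug value by the vehicle value for the same donor and LPS condition.
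4. Find the short-peptide concentration that stimulates as strongly as your conjugate, and retest the drugs there. This supplements the stain but cannot replace it.
5. Wash, add the clone and read CD107a/b at 45 minutes, since reversible drugs wear off. Keep parallel wells for overnight interferon-γ, which may reveal an LPS boost that degranulation misses.
6. Interpret each plate separately, using only drugs that spare HLA-A2 and viability. If epoxomicin and MG132 both inhibit, test the implied cytosolic route by blocking TAP.

Neither the HLA-A2 loss nor the LPS switch is broadly established, so let your own cells decide. If staining and dilute-peptide responses hold up, MHC-I loss is an unlikely explanation. Until then, or if HLA-A2 drops, tell your lab: "Presentation is chloroquine-sensitive, but we cannot distinguish impaired processing from reduced MHC-I availability."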